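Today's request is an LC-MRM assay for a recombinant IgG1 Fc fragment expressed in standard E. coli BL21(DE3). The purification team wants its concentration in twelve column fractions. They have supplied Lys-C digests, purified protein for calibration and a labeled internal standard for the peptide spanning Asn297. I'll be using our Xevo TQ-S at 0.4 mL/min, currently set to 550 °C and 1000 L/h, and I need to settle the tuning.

The host is ordinary E. coli, so Asn297 carries no glycan. That decides how much source work I need.

With a mammalian Fc, this peptide would bear a mixture of glycans, and this much heat and gas could strip sialic acids and distort their proportions. A level cone-voltage response wouldn't reassure me, and I'd adjust desolvation temperature, gas and capillary voltage jointly while tracking the loss. Here I have a bare peptide, with no larger glycoforms to turn into smaller ones, so I'll tune for sensitivity as usual.

I'll keep heat and gas suited to 0.4 mL/min, select the strongest precursor charge state and ramp the cone for maximum response. Next I'll choose one backbone fragment as quantifier and another as qualifier, and optimize their collision energies. I'll digest the calibrator the same way as the samples, add equal internal standard throughout and fit area ratio against concentration. Once blanks and quality controls pass, I'll read off the twelve fractions and apply their dilution factors.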